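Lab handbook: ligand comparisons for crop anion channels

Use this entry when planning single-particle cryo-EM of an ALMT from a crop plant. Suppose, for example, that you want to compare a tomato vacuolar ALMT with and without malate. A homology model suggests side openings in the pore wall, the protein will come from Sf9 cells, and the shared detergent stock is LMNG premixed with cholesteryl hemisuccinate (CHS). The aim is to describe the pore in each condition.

1. **Make fresh detergent stocks without CHS.** This step matters more than any other. In Arabidopsis ALMT9 in detergent, about 20 µM CHS is enough to put succinate groups in malate sites despite 10 mM malate, a 500-fold excess. That channel then shows identical lipid-plugged classes with and without ligand. Whether tomato channels do likewise is unsettled, so treat omission as the starting condition for any ALMT with these side openings, or fenestrations.

2. **Extract with 2% dodecyl maltoside, then move into 0.005% LMNG.** Excluding CHS from solubilization onward means you never have to rely on washing it out. Check the size-exclusion profile, because stability varies among homologs.

3. **Finish half of the batch in 10 mM malate and half without it.** A state cannot be attributed to the ligand by comparing samples that also differ in additive.

4. **Expand the particles by symmetry and run successive classifications without alignment.** Use one workflow for both halves, since resolution and sorting depth can affect which states you find.

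5. **Judge classes by the contents of the pore and fenestrations.** Backbone overlays can miss the difference between plugged and unplugged channels.

6. **Collect enough particles to resolve minority states.** CHS-free ALMT9 in malate gives two unplugged classes, narrow and wide, but together they hold under a third of the particles.

7. **Inspect any inherited maps made with CHS.** Look for succinate on the ligand-binding residues, even if malate is visible nearby, because both can be present in one pore. Where well-resolved maps show none, it is reasonable to pursue a missing ligand response with bilayers or voltage.

8. **Name the classes for what they show.** These samples have no membrane potential, and losing a plug does not demonstrate conduction. Report them as plugged or unplugged, with their proportions in each condition.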